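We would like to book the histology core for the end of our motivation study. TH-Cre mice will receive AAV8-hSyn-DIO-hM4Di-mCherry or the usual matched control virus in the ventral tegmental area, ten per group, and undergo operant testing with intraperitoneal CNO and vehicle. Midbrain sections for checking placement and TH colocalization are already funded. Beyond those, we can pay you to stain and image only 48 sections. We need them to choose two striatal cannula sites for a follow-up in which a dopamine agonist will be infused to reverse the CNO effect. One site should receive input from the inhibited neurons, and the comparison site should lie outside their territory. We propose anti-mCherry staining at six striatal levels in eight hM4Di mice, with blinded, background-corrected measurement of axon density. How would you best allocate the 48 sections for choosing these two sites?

Your two sites need different kinds of evidence. Visible axons establish that a site receives input, but an empty field only places a site outside the territory if the label would have revealed sparse fibers there.

That makes me think about what carries the mCherry. In the hM4Di mice it is fused to a membrane receptor, so the signal depends on how much receptor travels down the axon. With antibody staining I expect the dense projection to the accumbens to show well, but thin projections could look blank. You might then put the comparison cannula in tissue that loses dopamine under CNO, since inhibiting a cell body affects its branches whether or not they carry the tag. Blinding and background correction cannot recover that missing signal.

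Your control mice should have received DIO-mCherry, which makes a soluble protein that fills axons and should show fine branches better. With the same Cre line, serotype and coordinates, they should label essentially the same population, and their brains come at no extra cost. My hesitation about using only controls is that spread and expression can differ between virus preparations, so I would still want direct evidence from neurons carrying the receptor.

Stray injections into the substantia nigra and expression in nondopaminergic cells could also mislead me, but your funded midbrain sections already address both. Staining the striatum for TH would not help, because it shows dopamine axons regardless of whether their neurons took up the virus. Six levels should be enough, since an infusion spreads too far to reward a much finer map.

I would therefore stain the same six levels in four hM4Di mice and four mCherry controls, using the midbrain sections to pick controls whose expression covers at least the area seen in the hM4Di group. Put the target where both groups show dense labeling, probably in the accumbens. Put the comparison where even the controls stay near background across the expected spread of the infusion, most likely in the dorsolateral or caudal striatum. I am confident this will locate the target, and moderately confident it will reveal a clean comparison site.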